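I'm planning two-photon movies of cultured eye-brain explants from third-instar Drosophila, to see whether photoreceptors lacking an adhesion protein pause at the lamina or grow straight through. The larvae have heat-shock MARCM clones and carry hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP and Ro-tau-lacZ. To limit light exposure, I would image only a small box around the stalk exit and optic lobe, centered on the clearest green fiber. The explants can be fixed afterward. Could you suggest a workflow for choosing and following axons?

The clearest fiber may well be Bolwig's nerve, the larva's own optic nerve. Expect it to fluoresce even though Tub-Gal80 is present, including in explants with no clones. Within your small box, it would resemble a mutant axon that had already grown through the lamina. Establish where each fiber comes from before filming it.

1. Spend the first session on explants of the same genotype that were never heat-shocked. They should display one bundle running through the stalk into the brain and no fluorescent retinal growth cones. This pattern is not widely documented, so verify it under your culture conditions. A nonfluorescent stock would tell you only about autofluorescence.

2. Before each movie, take one overview of the whole disc, stalk and lobe. Pick out the nerve by its course from the mouth-hook end, over the disc and on to the larval optic neuropil. None of its cell bodies lie in the disc. Annotate it and omit it from all measurements.

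3. Use that overview to judge the explant. A missing nerve calls for a check on damage, imaging depth and inheritance of the driver and reporter. A uniformly green photoreceptor field points to absent Gal80. If only the nerve is visible, there is no reason to doubt Gal80, and the number of axons to score is zero.

4. Keep clones sparse, and place your box on an axon that you have followed continuously from a fluorescent cell body in the disc.

5. After filming, fix the tissue and identify that cell. Stain for Senseless to recognize R8 nuclei and for beta-galactosidase to recognize R2-R5. Bolwig's nerve expresses Ro-tau-lacZ as well, so double labeling cannot replace tracing.

6. Film wild-type clones under the same selection rules. Occasional R2-R5 axons beside the nerve continue into the medulla normally, so attribute a failure to stop to your mutation only if it exceeds that background.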